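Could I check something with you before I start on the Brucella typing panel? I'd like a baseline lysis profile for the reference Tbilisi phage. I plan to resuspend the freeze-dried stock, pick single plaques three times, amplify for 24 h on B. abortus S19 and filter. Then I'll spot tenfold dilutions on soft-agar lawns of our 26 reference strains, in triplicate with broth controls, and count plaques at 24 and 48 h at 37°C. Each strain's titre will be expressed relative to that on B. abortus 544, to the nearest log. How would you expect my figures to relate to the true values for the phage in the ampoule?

The measurement is a relative efficiency of plating, so losses on rehydration or filtration and gains on amplification cancel. Only a change in the phage's host range would shift the profile.

Growth on S19 could in principle select a variant or impose a host-dependent modification. To matter, this would have to shift plating on some strain, relative to 544, by severalfold to tenfold. However, S19 is a smooth, permissive B. abortus, the species on which Tbilisi is normally maintained, so a few passages offer little pressure for change. Plaque picking could also capture an atypical clone, but a plaque from a reference stock on a permissive host will very probably represent the majority.

Concentrated spots can clear some lawns, notably B. suis, without productive infection. Counting discrete plaques through a dilution series prevents this from inflating titres, and such clearing should be recorded separately.

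The figures should therefore match the true values for the ampoule to the nearest log, apart from an occasional one-step difference near a rounding boundary. Smooth B. abortus strains should plate about as well as 544, while B. melitensis and rough strains should generally give no plaques and be reported as below the detection limit.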